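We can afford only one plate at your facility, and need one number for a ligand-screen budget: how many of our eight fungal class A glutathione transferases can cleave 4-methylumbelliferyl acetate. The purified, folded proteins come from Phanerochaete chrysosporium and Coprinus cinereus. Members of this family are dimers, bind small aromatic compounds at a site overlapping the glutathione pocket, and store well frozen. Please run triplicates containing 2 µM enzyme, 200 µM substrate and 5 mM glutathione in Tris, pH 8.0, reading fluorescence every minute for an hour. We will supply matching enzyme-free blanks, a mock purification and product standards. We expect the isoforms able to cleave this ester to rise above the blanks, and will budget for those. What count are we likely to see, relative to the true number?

Let's start with whether a working enzyme would show. At 2 µM, even one turnover a minute gives 2 µM product a minute, which is easy to see by fluorescence at pH 8. The proteins are folded, and your mock purification covers host esterases. Tris and especially glutathione will cleave some ester unaided, which could bury a weak enzyme, but matching blanks and early slopes should keep that from creating false positives.

So why is the glutathione there? The usual transferase assay saturates with it because, in the classical enzymes, glutathione sits in one pocket and the hydrophobic substrate sits beside it. Filling the first only helps. But you say this family binds small aromatics at a site overlapping the glutathione pocket, and 4-methylumbelliferyl acetate is a small aromatic. Here the two could be competing for the same space.

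How much would that matter? Glutathione is in 25-fold excess over the ester. If its dissociation constant were 100 µM, purely for illustration, 5 mM would weaken apparent ester binding about fiftyfold. An isoform that hydrolyses the ester at that site could then sink into a blank that the same glutathione has raised. None of your controls would reveal this, and all three replicates would agree.

Could we simply leave it out? Not safely, because the ligand site may not be where cleavage happens, and some isoforms may need glutathione to accept the acetyl group. Those would be lost instead. We don't know which kind each protein is, so no single concentration can be trusted for all eight.

There is room to test this, though. Eight enzymes in triplicate at three glutathione levels take 72 wells. Triplicate blanks and mocks at each level take 18, leaving six for product standards on a 96-well plate.

As written, then, I'd expect the count to err low, possibly as low as zero, though I can't say how many would be missed. I wouldn't budget from it. Let's run your one plate at zero, about 0.2 mM and 5 mM glutathione, and budget for every isoform whose initial rate clearly exceeds its matching blank and mock at any of the three.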